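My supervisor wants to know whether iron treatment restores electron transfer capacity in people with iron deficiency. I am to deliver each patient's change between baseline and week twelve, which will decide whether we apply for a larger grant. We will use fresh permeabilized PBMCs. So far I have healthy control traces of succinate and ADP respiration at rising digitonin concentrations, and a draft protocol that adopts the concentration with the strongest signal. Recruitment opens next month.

Before anyone enrolls, I must find the digitonin dose at which healthy cells give nearly equal, high values for ADP-stimulated capacity (P) and uncoupled capacity (E). The draft uses the peak of a biphasic titration, which overdoses PBMCs. Excess depresses E and eventually P, so an apparent iron effect could reflect detergent tolerance. Too little would underestimate P.

I will compare single doses of 2 to 6 µg per million cells, with at least 5 million cells/mL. The order is digitonin with pyruvate and malate, a 15-minute wait, ADP with glutamate and succinate for P, and stepwise FCCP for E. Both are corrected for respiration remaining after rotenone and antimycin A. I will omit oligomycin and watch for FCCP overshoot.

Support for this criterion is limited, so I will check several controls. Then I fix the dose, lot and processing delay, under 24 hours, for both visits. I will flag E/P or P/E below 0.8 and report exclusions. Patients might have real phosphorylation limits, so unusual samples get neighboring doses before I calculate changes.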